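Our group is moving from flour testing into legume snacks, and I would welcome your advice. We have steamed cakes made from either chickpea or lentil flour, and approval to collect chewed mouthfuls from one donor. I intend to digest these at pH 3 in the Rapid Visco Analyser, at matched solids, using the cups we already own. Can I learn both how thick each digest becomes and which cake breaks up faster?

Probably, but modify the cup first, or a cohesive mouthful may just be swept around intact. Secure three upright plastic baffles (1 × 1 × 50 mm) at equal distances around the inner wall. Use your standard paddle, which will pass within about 1 mm and break the food against them.

Expect sharp blips as pieces snag. Leave these unfiltered, since their fading gives a qualitative picture of breakup, and compare thickness using the underlying baseline. The approach was developed on cereals, so inspect a practice run to ensure that the paddle moves freely and your cakes really disperse.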